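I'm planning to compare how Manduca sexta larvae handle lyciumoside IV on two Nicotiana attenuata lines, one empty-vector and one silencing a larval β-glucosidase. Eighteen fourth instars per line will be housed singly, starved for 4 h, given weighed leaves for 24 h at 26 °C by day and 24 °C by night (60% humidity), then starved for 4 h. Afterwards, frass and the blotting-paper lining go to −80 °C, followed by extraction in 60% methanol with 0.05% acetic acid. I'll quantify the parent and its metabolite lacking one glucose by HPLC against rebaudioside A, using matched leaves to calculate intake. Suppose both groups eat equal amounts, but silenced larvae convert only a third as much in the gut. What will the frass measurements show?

Let's follow the compound from leaf to tube. Each molecule converted in the gut removes one parent and makes one metabolite, so with equal intake, less conversion should leave more parent and less metabolite in the frass. We need to ask whether anything between excretion and extraction could hide that.

The first pellets sit warm for about a day, so leftover gut enzyme or microbes could keep removing sugars. To erase a threefold difference, though, they would have to convert a substantial share of the parent in the silenced group, or destroy much more metabolite in the controls. These glycosides should be chemically stable at 24–26 °C, and pellets drying on blotting paper are a poor setting for sustained hydrolysis. Any carried-over β-glucosidase is also reduced in the silenced larvae, and a similar fractional loss in both groups would preserve the ratio. We might get slight blurring, but losing the contrast is unlikely.

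Then let's look at intake. The leaves also contain malonylated lyciumoside IV, which can shed its malonyl groups in the alkaline gut and add to the parent pool. Counting only free parent in the leaves would inflate apparent recovery, so we should include those forms for an absolute budget. With comparable leaves, however, this affects both groups alike and leaves the comparison intact.

So we expect frass from silenced larvae to contain roughly a third as much metabolite per amount ingested, along with more unchanged lyciumoside IV. The parent's rise depends on how much the controls convert. If, for illustration, they convert 45 of every 100 molecules, the parent-to-metabolite split moves from 55:45 to 85:15. The molar sum should be similar between groups, apart from any difference in what the larvae retain, and the frass should fairly reflect the reduced gut conversion.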